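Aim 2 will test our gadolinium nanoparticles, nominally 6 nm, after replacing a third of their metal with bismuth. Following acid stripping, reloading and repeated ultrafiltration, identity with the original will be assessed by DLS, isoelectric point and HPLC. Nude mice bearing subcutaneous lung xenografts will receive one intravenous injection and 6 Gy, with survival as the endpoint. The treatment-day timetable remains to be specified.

Reviewer's comment. The aim relies on coarse tests of sameness at a size where the body makes fine distinctions. Close to the renal filtration threshold, an extra nanometer or two can turn rapid elimination into prolonged circulation, and methods that emphasize large particles resolve this poorly.

A derivative made this way can pass all three identity tests yet stay in blood hours after the original has gone, probably because its smallest particles were lost. The evidence is limited, but copying the original timetable risks irradiating far too soon and enhancing injury outside the xenograft.

I would replace the last sentence with a procedure. Both particles should be sized in parallel by Taylor dispersion analysis. Independently of that outcome, both should be followed at the therapeutic dose in xenografted mice, at the original interval and at 1 hour, 4 hours, 1 day and 7 days, with no fewer than three animals each. Report gadolinium and bismuth in blood, tumor, in-field tissues, kidney, liver and spleen. State the selection rule in advance: each particle's irradiation time will be one at which its blood and in-field levels have dropped while high tumor levels persist.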